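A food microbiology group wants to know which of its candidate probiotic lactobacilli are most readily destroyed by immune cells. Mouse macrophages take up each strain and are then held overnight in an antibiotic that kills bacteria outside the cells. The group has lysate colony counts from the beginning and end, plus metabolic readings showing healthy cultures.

Let internal bacteria divide at rate g, die at rate k and exit alive at rate r. For constant rates,

L/L0 = exp[(g − k − r)t],

where L0 and L are the initial and final lysate counts. Killing and exit enter identically, so lysates cannot separate them. Normal bulk metabolism does not establish that r is zero, since a few dying cells can expel bacteria.

A second observable is needed. Two hours before harvest, wash twice, plate the last wash to check carryover, and supply drug-free medium. At harvest, plate all the supernatant for S and that well's lysate for L. The release fraction is f = S/(S+L).

If f stayed constant, exit alone would leave (1 − f)^12 after a day. Thus f = 0.1 would remove about 70% without any intracellular killing. Constancy is an assumption, so sample several windows.

The derivation also assumes no division outside. Test each strain by timed plating of macrophage-free supernatant, because turbidity misses early doublings, and shorten the window if counts rise. Low L/L0 supports destruction only when f is also low.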